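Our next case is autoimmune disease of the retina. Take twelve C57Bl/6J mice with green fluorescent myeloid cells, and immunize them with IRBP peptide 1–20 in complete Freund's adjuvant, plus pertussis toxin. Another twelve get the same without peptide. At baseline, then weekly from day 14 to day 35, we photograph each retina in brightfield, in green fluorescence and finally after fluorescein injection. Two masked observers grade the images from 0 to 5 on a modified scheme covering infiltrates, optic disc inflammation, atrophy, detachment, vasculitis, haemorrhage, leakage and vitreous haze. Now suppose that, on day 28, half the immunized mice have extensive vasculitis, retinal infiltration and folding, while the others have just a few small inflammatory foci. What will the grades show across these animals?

Let's start with what the camera can see. Extensive vasculitis gives us white cuffs along vessels and usually fluorescein leakage. Infiltrates appear as pale lesions, with green signal where myeloid cells collect, and folds often appear as pale spots or lines. A few small foci give us a few spots in an otherwise fairly normal fundus.

Now, could our grades misrepresent the tissue? We are looking at a flat view of a layered structure, so we can miss peripheral or deep lesions and confuse a fold with an infiltrate. That could plausibly move an eye by a grade. To erase the difference here, though, we would have to overlook widespread disease or read a few spots as extensive vasculitis. With three imaging modes, and criteria covering these very lesions, neither is likely.

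We might also wonder whether vitreous haze could hide the worst retinas. It can obscure detail, but haze is itself scored, so a cloudy, inflamed eye should not pass as healthy. And could adjuvant and pertussis toxin activate the green myeloid cells without any retinal autoimmunity? They may cause subtle changes, but we would not expect extensive cuffing or folding, and our peptide-free mice show us that background.

So on day 28 we expect the grades to separate the immunized mice into two groups that follow their actual disease. As rough estimates, the six with extensive lesions should score around 3 to 4, and the six with small foci around 1, with the exact numbers depending on the scheme's thresholds. The controls should sit at or near 0. We should plot individual animals, since the immunized average would describe neither half well. The grades will give us a sound ranking of severity, although they are ordinal, so twice the score does not mean twice the damage.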